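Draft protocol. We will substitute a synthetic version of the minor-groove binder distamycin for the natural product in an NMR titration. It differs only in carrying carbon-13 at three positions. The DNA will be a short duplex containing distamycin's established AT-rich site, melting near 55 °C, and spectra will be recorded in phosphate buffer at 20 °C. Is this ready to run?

Comments. Strand separation is no concern so far below the melting temperature.

A stand-in is being offered only its parent's favourite site. That can fail when a recognition group has been removed, probably because the group both secured that site and excluded others. A colibactin analog lacking the charged center can thus favour GC-centered DNA and barely react with the native target.

Such a reversal needs a changed contact, however, and carbon-13 leaves every charge, hydrogen-bond donor and shape in place. The established site is the right choice, and no sequence screen is needed.

1. Anneal the duplex and record its spectrum alone.
2. Add labelled ligand in quarter-equivalent portions.
3. Follow the imino proton signals until they stop changing.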